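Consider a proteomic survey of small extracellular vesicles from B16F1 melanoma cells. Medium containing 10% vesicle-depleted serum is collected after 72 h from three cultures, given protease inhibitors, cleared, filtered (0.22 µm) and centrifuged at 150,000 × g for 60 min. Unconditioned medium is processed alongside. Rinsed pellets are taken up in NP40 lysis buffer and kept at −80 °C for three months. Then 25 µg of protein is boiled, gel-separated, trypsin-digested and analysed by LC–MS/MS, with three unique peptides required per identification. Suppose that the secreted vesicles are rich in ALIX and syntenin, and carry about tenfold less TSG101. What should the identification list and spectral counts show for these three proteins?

Spectral counts reflect how often a protein's peptides are selected and identified, so they depend on length as well as abundance. ALIX, at about 96 kDa, offers more peptides than syntenin at 32 kDa or TSG101 at 44 kDa.

Storage could cause losses, but it would have to destroy most of one protein selectively to overturn a tenfold difference. Three months at −80 °C is very unlikely to do that. Residual bovine vesicles could also supply peptides shared with the mouse proteins. However, if the cells released none of these three, you would see similar counts in your unconditioned medium and no mouse-specific peptides. With depleted serum and marker-rich vesicles, that background should be small, and including bovine sequences in the search will help you confirm it.

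You should find ALIX and syntenin confidently identified in all three cultures, with high counts, probably highest for ALIX, and little or nothing in the blank. TSG101 will most likely be identified too from 25 µg, with far fewer spectra, though not exactly tenfold fewer. It is the one most likely to slip below three unique peptides in a replicate, which would reflect the detection limit rather than absence from the vesicles.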